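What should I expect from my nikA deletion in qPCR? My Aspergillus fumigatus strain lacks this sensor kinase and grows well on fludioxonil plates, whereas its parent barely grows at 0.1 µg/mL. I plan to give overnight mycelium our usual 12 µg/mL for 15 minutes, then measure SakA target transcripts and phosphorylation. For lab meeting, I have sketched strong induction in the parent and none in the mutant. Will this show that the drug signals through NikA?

Best answer: At that dose, I would sketch partial induction in the mutant. Resistance on a plate does not guarantee a silent pathway, because excess fludioxonil can activate SakA without NikA. Your sketch probably underestimates the mutant's response, and your experiment could make NikA look less important than it is. The main fix is to add lower doses.

1. Estimate the parent's IC90, the concentration that inhibits growth by 90%, and divide your dose by it. If it is about 0.1 µg/mL, you are at 120 times the IC90. Plates give only a rough guide for liquid culture.
2. Give both strains vehicle and about 0.1, 1 and 10 µg/mL. Expect the parent to respond at all three doses, and the mutant to respond only at the highest, with weaker transcript induction.
3. Judge NikA dependence at the lowest doses that clearly activate the parent, and report the range over which it holds.
4. To locate any bypass, test sskA and sakA deletions at the top dose. Loss of induction in both suggests that the extra input enters at or above SskA.
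5. Keep both readouts, comparing each strain with its own vehicle control and with untreated parent. The mutant can have raised resting phosphorylation despite normal resting transcripts.
6. Score growth separately. Downstream mutants can lose induction and remain drug-sensitive, so neither measurement substitutes for the other.
7. Where the mutant is flat, apply osmotic shock to confirm that its pathway can still respond.

The hundredfold figure rests on limited evidence and is no universal threshold, and the bypass mechanism is unknown. Under other conditions, such as younger cultures exposed briefly in another medium, even 10 µg/mL may remain sensor-dependent. Repeat the titration whenever you change culture age, medium or timing.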